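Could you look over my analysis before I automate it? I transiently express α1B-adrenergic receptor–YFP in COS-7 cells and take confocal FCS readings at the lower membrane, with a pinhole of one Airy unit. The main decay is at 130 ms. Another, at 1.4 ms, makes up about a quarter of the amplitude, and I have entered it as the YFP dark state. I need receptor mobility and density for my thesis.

Hold off until you know what the 1.4 ms decay is. Your focus includes cytoplasm above the membrane, where membrane-bound receptor can diffuse on that timescale. Treating it as a dark state would overstate your density.

1. Record several cells at one and two Airy units, with unchanged laser power. This matters most. If the fast time lengthens, it reflects movement. Otherwise, keep your interpretation.
2. If it moves, fit a weighted sum of slow 2D and fast 3D diffusion, multiplied by [1 − T + T·exp(−τ/τT)]. Start τT at 5–10 µs, keep it far below the fast time, and fix the focal shape by calibration.
3. Compare weighted residuals with those of your present fit. Adjusted R² cannot reliably choose between them.
4. Step the focus upward. An internal pool gains amplitude while both diffusion coefficients hold steady.
5. Calculate mobility as w₀²/(4τslow), with w₀ the lateral radius. For density, divide the slow share of the particle number by πw₀², which assumes equally bright species.

Call the extra component "fast intracellular diffusion," because its carrier remains uncertain.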